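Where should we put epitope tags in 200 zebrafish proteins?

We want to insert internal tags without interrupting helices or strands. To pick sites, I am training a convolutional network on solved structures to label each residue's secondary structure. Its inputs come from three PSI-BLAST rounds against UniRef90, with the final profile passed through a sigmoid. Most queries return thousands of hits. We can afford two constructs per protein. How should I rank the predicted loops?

Best answer: Revisit the profiles first, because your ranking inherits their errors. By round three, the search has recruited distant relatives whose local structure can differ, which probably blurs the signal for your protein. Using rounds one and two together can gain a point or two of eight-state accuracy.

Search each full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, write profiles with `-out_ascii_pssm`, and allow thousands of hits. Confirm that both files appear, since the saved profile lags a round without the last-round flag. If a search converges early, use its first profile twice. Join the two 20-column log-odds blocks to the one-hot sequence and retrain. Leave the scores raw, as the sigmoid flattens strong ones, though that benefit is smaller and less certain.

Results differ between labs, so compare this with your present inputs on validation chains, using several seeds.

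Then rank sites by the better model's loop probability, favoring the middle of long loops and avoiding known functional motifs. Put your two tags in different loops, and test that the proteins still work.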